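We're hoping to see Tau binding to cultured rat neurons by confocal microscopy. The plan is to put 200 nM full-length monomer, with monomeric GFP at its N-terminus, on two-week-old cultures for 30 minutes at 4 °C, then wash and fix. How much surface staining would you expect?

Your answer will rest on one version of a ligand with an extra domain attached, and such domains can strengthen or weaken docking. Inactive Parkin, an enzyme normally poor at gathering on damaged mitochondria, accumulates there when given a self-associating tag, probably through firmer, collective binding.

With GFP as the passenger on Tau, I suspect the opposite error: faint staining that makes neurons seem unable to bind it. APEX2, about GFP's size, can abolish cell binding from Tau's N-terminus despite intact heparin-binding repeats, apparently by masking a binding region there. That isn't established for GFP or neurons.

Make the C-terminal fusion your default. Compare both orientations and free GFP at matched doses around 200 nM, first on a cell line, and use the one whose signal above free GFP increases with dose.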